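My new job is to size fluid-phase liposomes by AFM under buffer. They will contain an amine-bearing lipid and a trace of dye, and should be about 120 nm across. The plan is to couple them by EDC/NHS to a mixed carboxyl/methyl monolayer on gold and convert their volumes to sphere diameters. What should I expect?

The conversion assumes that attachment changes only shape. But a surface that grips a delicate shell may burst it, or retain only certain sizes, and then the calculation describes leftovers.

Exosomes on this monolayer flatten, probably through hydrophobic contact and direct amide bonds, and give about half the volume-equivalent diameter that they give on poly-L-lysine/glutaraldehyde mica. Liposomes might behave differently, but I suspect I will get well under 120 nm and be tempted to blame the preparation.

No volume correction repairs such losses. Since the coated mica holds more exosomes and keeps them taller, despite its polycation, I will try it alongside the gold, using 0.01% poly-L-lysine and then 0.2% glutaraldehyde for 30 minutes each, with rinses. I will prefer whichever surface better matches light scattering of the same liposomes, allowing for scattering's bias towards large particles.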